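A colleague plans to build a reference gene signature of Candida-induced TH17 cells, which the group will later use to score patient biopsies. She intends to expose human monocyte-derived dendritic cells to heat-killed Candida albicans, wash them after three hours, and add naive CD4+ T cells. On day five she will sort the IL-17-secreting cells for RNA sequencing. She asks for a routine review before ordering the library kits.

A signature made this way would risk presenting IFN-γ as a hallmark of the response to Candida when its prominence depends on the culture schedule. Roughly three in four IL-17+ cells co-produce IFN-γ when these dendritic cells are primed for 3 h, but only about one in five do after 48 h. Short priming provides too little active TGF-β to restrain co-production. Every biopsy score would inherit that choice, so the plan needs these revisions.

1. Split each donor's dendritic cells into a main arm primed for 48 h and a control primed for 3 h. Wash them identically, then culture them 1:1 with naive T cells for five days.

2. Add active TGF-β1 at 20 ng/ml to a parallel set of 3 h co-cultures. Expect co-producers to drop to about one in five. This test must come before any claim that the fungus accounts for the IFN-γ.

3. Test the other direction by adding anti-TGF-βRII at 5 µg/ml to parallel 48 h co-cultures. Expect about two in three IL-17+ cells to make IFN-γ.

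4. Measure active TGF-β with reporter cells. An ELISA on acid-treated supernatant reads total TGF-β, which is similar with and without stimulation at 24 h.

5. Before sorting, stain an aliquot from every arm. Record both the total IL-17+ frequency and the share of those cells making IFN-γ.

6. Sequence the 48 h and 3 h populations separately, and flag the genes that differ as sensitive to priming time.

Which schedule better reflects infection in a patient remains unsettled, so the signature's name should describe how it was made. She should build it from the 48 h arm and call it the profile of TH17 cells induced by dendritic cells primed for 48 h with heat-killed C. albicans.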